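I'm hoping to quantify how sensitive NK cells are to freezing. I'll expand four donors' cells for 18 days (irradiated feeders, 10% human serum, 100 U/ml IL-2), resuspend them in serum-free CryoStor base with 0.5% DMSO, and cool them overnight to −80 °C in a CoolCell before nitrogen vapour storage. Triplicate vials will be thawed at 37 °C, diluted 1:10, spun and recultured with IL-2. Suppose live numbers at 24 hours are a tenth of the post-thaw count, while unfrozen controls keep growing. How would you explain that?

I'll start with how much cryoprotectant the cells actually get. DMSO at 0.5% is about 70 mM, against roughly 700 to 1,400 mM in the usual 5 to 10%. Its protection depends largely on the number of dissolved molecules, which keep water unfrozen and so dilute the salts excluded from ice. At −20 °C, the remaining liquid is roughly 11 osmolal. Starting from around 0.4 osmolal, only about 4% of the water stays liquid, concentrating solutes some 25-fold. With 10% DMSO, I estimate nearer sixfold. The sugars in the base help outside the cell but cannot replace a penetrating protectant, and cooling at about 1 °C per minute gives ample time for severe dehydration. I'd expect most mammalian cells to fare badly.

Could the loss still reflect something particular to NK cells? Activated NK cells can look intact at thawing and die over the next day, plausibly helped by leakage from their cytotoxic granules. That loss can be substantial even with proper protection. But underprotected cells can also exclude dye initially and die later, so the delay doesn't distinguish these explanations. The growing unfrozen controls show that the cultures were healthy, without testing whether the freezing method was adequate.

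I also wonder about dilution and spinning. Washing out 70 mM DMSO causes little osmotic stress, and an ordinary spin might lose roughly 10 to 30% of cells, well short of 90%.

My likeliest explanation is delayed death from freezing injury with ten to twenty times too little DMSO, so I wouldn't report this as the inherent sensitivity of NK cells. I'd first check whether 0.5% is a slip for 5%, as in CryoStor CS5. Then I'd freeze each donor's cells at 0.5%, 5% and 10%, counting live cells before freezing, at thaw, after washing and at 24 hours. The loss remaining with adequate DMSO is the useful measure.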